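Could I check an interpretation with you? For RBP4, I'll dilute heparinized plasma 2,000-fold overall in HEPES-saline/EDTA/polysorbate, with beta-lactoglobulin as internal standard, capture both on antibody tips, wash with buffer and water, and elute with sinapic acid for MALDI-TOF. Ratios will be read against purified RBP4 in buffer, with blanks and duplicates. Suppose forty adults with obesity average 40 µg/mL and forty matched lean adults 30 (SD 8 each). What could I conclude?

The main analytical question is whether RBP4 in plasma behaves like purified RBP4 in buffer. To create this result, plasma components would have to raise the ratio to beta-lactoglobulin by about a third in one group relative to the other. A proportional bias shared by both groups would alter the absolute values but preserve the comparison.

So large an effect is unlikely. At 2,000-fold dilution, RBP4 is 15–20 ng/mL, or roughly 1 nM, in a solution that is 99.95% buffer. Its partner transthyretin falls to a few nanomolar, well below the dissociation constant, so the complex should largely separate. Lipids, heparin and interfering antibodies are similarly diluted, and washing removes most of what remains before ionization. The internal standard corrects much of the variation in spotting and laser response, although it cannot correct interference specific to the RBP4 antibody. Dilution linearity and spike recovery in a pool from each group would confirm the absolute scale.

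A second consideration is that MALDI can distinguish intact RBP4 from forms lacking one or two C-terminal leucines. Counting only the intact peak could mistake altered processing for altered abundance. However, about a quarter of the protein would need to shift between forms, which is unlikely without substantial renal impairment and would be visible in the spectra. Summing the forms gives total RBP4.

The supported conclusion is that plasma RBP4 averages about 10 µg/mL, or one third, higher in the adults with obesity. Treating the groups as independent, the standard error is 1.8 µg/mL and the 95% confidence interval is approximately 6.4–13.6 µg/mL. Individual values overlap considerably. This is a credible association, although it does not establish whether production or clearance differs, or whether RBP4 causes obesity or insulin resistance.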